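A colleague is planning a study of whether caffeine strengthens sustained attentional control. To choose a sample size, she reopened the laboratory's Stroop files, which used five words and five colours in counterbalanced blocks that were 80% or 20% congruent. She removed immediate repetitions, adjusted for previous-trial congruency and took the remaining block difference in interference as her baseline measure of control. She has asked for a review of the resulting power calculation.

The calculation may target an effect that requires no control. Words cue their most recent response across intervening trials, so removing immediate repetitions is insufficient. Here that response fits 80% of congruent and 5% of incongruent trials in one block, but 20% of each in the other. Three quarters of the matching benefit thus enters the raw interaction.

She should return to the unfiltered files and find each word's last occurrence within participant and block. She should code `match` as +0.5 if its response is required again and −0.5 otherwise, then exclude first appearances and trials with current, preceding or last-occurrence errors. If block position moderates the interaction, she should use first blocks. She can then compare multilevel `congruency * block_type` models with and without `match` on the same trials.

Laboratories disagree on how much this removes, so she must inspect her own adjusted estimate and interval. If the effect disappears, it cannot justify a study of control. Even a remainder could be contingency learning, so I recommend piloting diagnostic words that are equally often congruent in both blocks.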